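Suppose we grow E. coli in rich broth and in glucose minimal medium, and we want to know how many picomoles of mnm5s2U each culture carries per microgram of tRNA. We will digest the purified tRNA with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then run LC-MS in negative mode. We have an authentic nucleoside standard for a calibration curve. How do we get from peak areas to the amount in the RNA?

Your curve will tell you how much free nucleoside is in the vial. But this digestion releases mnm5s2U in three forms, and the curve counts just one. A few percent stays in a resistant dinucleotide, 306.025 Da heavier, even after extensive digestion. Another share appears as an unidentified product 154 Da heavier than the nucleoside, which probably forms during digestion. The size of that share is unknown, so please don't take a tiny dinucleotide peak as proof that you recovered everything.

Begin, then, with one digest in full scan. Extract m/z 302.082 for the free nucleoside, 608.107 for the dinucleotide and 456.1 for the +154 product, starting with a ±0.2 window on the last. Look along the entire chromatogram. Before you accept a candidate, check its isotope pattern, look for fragments of the modified base, and make sure it is absent from a blank containing only the enzymes.

Should both extra forms be negligible, your ordinary curve will do. Otherwise you could settle for reporting detection, but we want an amount, and here is the first thing to try.

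Divide the area of each form by its own response factor, meaning its signal per mole, and add the three amounts. Your standard supplies only the factor for the free form. If you borrow it for the other two, you are assuming equal responses, and you must call the sum semiquantitative.

Next, change the enzyme dose and digestion time, and see whether the sum holds steady.

Finally, digest a known amount of an oligonucleotide containing the modification and calculate recovery. Poor recovery means validating a different digestion. A spike of free nucleoside cannot do this job, because it never has to be cut out of RNA.

For our two media, we will follow all three ions, add no fixed percentage, and report each free-nucleoside figure as a lower bound until the other forms are shown to be negligible or accounted for.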